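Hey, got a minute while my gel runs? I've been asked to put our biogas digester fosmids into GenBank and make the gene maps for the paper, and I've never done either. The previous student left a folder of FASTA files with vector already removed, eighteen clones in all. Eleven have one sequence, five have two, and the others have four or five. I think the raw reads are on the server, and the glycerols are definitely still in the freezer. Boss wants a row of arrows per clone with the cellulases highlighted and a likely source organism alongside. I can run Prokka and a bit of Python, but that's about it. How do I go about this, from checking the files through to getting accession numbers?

Start by sorting out which inserts are complete, because seven are in pieces and even a single sequence can be partial. Tabulate lengths with Biopython, expecting roughly 30 to 45 kb per clone, and check for leftover vector with VecScreen and for host DNA with BLAST. Map the raw reads back, looking for even coverage and a vector junction at each end. Low-coverage extras are usually contaminants, while totals well above 45 kb suggest mixed clones.

Two contigs may be one insert broken by a repeat or coverage gap, or two unrelated inserts separated by two vector copies, even when the total length looks normal. One interrupted insert has two contig ends adjoining vector, while four suggest two inserts or mixed clones.

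I'd streak the seven fragmented clones, plus any doubtful ones, and send single-colony preps for whole-plasmid nanopore sequencing. That is usually cheaper than the time spent closing gaps by PCR. Ask for circles with vector retained, and confirm any double backbone with reads spanning each copy and a digest. If you can't resequence, try reassembling with SPAdes and report whatever remains as separate contigs of unknown linkage, without joining them by guesswork.

Once the sequences are final, run Prokka with --metagenome and --compliant, using unique locus tags for each clone. Run the proteins through dbCAN too, since Prokka often leaves cellulases as hypothetical. Look for families such as GH5, GH9 and GH48, and call them putative unless tested. For source organisms, BLASTp the genes against nr and report the lowest rank most agree on, often only family or order. Do this separately for each insert or unjoined contig, since they may come from different organisms. An abrupt taxonomic switch along an insert may indicate a chimera.

Draw the arrows from the GenBank files with DNA Features Viewer or pyGenomeViz, using one scale, one color for cellulases and visible breaks for gaps. Give independent inserts their own labeled rows and GenBank records. Export SVG for final labeling. Clinker is better if you want to show similarity between clones.

Submit through NCBI's GenBank submission website with the FASTA and five-column feature tables (Prokka's .tbl files), checking first with table2asn for internal stops and unmarked partial genes. Use "uncultured bacterium" where appropriate, flag them as environmental samples, and give clone name, isolation source, location and collection date. Ask NCBI how to deposit any unfinished clones, and put the reads in SRA under a BioProject and BioSample. Accessions often arrive within days, and you can hold release until publication. Chase the collection details and sequencing methods now, while the previous student still answers email.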